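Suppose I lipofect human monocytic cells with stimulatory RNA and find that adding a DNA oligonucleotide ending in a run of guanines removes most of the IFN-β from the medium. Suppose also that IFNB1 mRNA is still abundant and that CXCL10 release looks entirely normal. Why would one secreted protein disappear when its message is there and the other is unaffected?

**Best answer:** Such data can arise when translation shuts down globally, catching interferon mRNA while CXCL10 mRNA stays on polysomes. This happens in THP-1 cells given triphosphorylated RNA with the oligonucleotide imDNA, and viability falls too. Both the trigger and the means of escape are unknown.

Normal CXCL10 therefore cannot vouch for your cells. Run MTT at 20 hours. At 6 hours, give 1 µg/ml puromycin for 10 minutes and blot its incorporation against total protein, including untreated, T-ended oligonucleotide and cycloheximide controls. If either measure falls, stop using CXCL10 as evidence of health.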